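The dye QUMA-1 is used to reveal four-stranded RNA, and does so selectively in human cells. In fixed malaria parasites, much of its glow comes from DNA, so total brightness overstates the RNA. A selective tool can acquire extra targets in a new setting.

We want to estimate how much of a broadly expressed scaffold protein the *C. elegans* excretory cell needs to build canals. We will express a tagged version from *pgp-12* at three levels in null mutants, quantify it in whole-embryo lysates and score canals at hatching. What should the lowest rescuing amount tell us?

The parts match as follows.

- The promoter, like the dye, is trusted to select one target.
- The embryo, like the parasite, is the unchecked setting.
- Protein in other cells, like DNA, adds to the total.

Expect the lysate to overstate the excretory cell's supply by an unknown amount, because *pgp-12*, like *glt-3*, also drives expression in other embryonic tissues. Rescue would not even establish that the protein acts in that cell.

Image whole embryos throughout outgrowth, and repeat with the cleaner 785 bp *T28H11.8* promoter, remembering that its late onset makes failure ambiguous. If you confirm the cell's requirement by ZF1 degron depletion, include a tag-only, no-driver control, since endogenous ZIF-1 removes tagged protein from early somatic cells. Use *zif-1(gk117)* if the scaffold is needed then.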